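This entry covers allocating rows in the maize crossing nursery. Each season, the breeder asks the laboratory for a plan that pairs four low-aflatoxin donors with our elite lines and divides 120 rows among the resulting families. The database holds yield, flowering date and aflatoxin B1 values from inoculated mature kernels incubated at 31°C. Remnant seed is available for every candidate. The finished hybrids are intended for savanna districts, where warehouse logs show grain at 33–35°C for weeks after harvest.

Do not allocate rows until the donors have been screened hot. Resistance recorded at 31°C can vanish at 35°C while Aspergillus flavus goes on making abundant toxin. A plan drawn from the database alone could spend years transferring resistance that fails in the warehouse.

1. Shortlist more than four donors from the existing values, because some may drop out.
2. Assay their intact, viable kernels concurrently at 31°C and 35°C. This step matters most. Evidence on how commonly resistance fails is sparse, so test every candidate.
3. Use 10 g per flask, 25% moisture, gas-permeable stoppers, a target-region isolate and five days throughout, with at least three replicates in each of two runs. Uniform conditions let you attribute changes to temperature.
4. Include resistant and susceptible checks, and require them to differ at 31°C. Retain a hot run in which they converge, since discarding it could conceal the failure you are looking for.
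5. Add killed kernels at each temperature. An increase in toxin limited to living kernels implicates host resistance, while low toxin in killed kernels warns that the fungus was held back.
6. Fit log toxin to donor, temperature and their interaction, and compare donors within each temperature. Calculate score = max(mean at 31°C, mean at 35°C), with lower scores preferred. Averaging the temperatures would let a good cool result mask a bad hot one.
7. Count spores, and separately test kernels with a shallow cut over the embryo. Low toxin in sound grain guarantees neither low sporulation nor protection after damage.
8. Divide the 120 rows among the four best donors' families, using yield and flowering date to choose partners. If fewer donors hold up, use fewer. If none does, obtain new germplasm.
9. Schedule field trials of the progeny, because these assays do not establish preharvest resistance.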